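Reading hastily, I'd take low carbon in a soil's mineral fraction to mean that the minerals hold little. But rinsing out the salt used to separate that fraction also removes carbon, probably by dispersing particles and dissolving organic matter. Chasing the last of a contaminant can cost some of the thing being measured.

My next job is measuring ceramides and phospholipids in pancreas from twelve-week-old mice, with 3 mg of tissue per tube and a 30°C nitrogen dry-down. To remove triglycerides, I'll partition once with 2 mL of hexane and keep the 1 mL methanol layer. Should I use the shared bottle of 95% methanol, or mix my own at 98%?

My partition is also a wash, with fat in place of salt and ceramide in place of carbon. Whatever the hexane carries off will make ceramides look scarce beside phospholipids. Unlike the soil chemist, though, I can't simply leave the contaminant in, so I need the mildest cleanup that works.

The analogy can't tell me where that lies. What's known is that water drives down the methanol-layer signal of the whole ceramide class, short chains included. Compared with anhydrous methanol, 5% costs more than half, and 2% about a quarter. Yet 2% already clears most triglycerides and cholesteryl esters, while phospholipids and hexosylceramides stay put.

I'll mix my own, using 2 mL of water made up to 100 mL with methanol, and add deuterated ceramide before extraction to correct the remaining loss.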